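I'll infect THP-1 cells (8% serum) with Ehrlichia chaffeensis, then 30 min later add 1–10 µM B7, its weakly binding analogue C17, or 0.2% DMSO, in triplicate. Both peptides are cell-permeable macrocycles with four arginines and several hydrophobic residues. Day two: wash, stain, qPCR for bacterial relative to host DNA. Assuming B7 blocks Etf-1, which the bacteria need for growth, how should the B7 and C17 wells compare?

Ehrlichia grows only inside host cells, where it secretes Etf-1 into the cytoplasm to redirect autophagy for nutrients and to delay apoptosis. A cell-permeable inhibitor can therefore reach its target without entering the bacterium. Adding peptide 30 minutes after infection lets uptake begin equally in all wells, and two days allows several bacterial doublings, so differences should mostly reflect intracellular growth.

Peptides combining arginines with hydrophobic residues can damage membranes, so could B7 lower the bacterial signal just by killing THP-1 cells? It would have to be substantially toxic at these doses, and more so than C17. Four arginines is a modest charge, 1–10 µM is an ordinary working range for such macrocycles, and 8% serum tends to blunt membrane damage. C17 has the same cationic, hydrophobic character, so that kind of toxicity should affect both sets of wells similarly. The readout is also bacterial DNA per unit of host DNA in washed cells, so simply losing cells removes both signals together, and extensive death would be visible on the stained slides. General toxicity is therefore unlikely to create a gap between B7 and C17. The 0.2% DMSO should be well tolerated too.

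What separates the peptides is Etf-1 binding. B7 should restrict the nutrient supply and slow replication, while C17 should leave it largely intact, with perhaps a slight effect at the top dose. The size of the reduction depends on B7's affinity and how much reaches the cytosol, and slowed growth need not mean clearance.

The B7 wells should show a dose-dependent fall in the ratio of Ehrlichia to host DNA, clearest at 10 µM, with fewer and smaller morulae on staining. The C17 wells should stay close to the DMSO control.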